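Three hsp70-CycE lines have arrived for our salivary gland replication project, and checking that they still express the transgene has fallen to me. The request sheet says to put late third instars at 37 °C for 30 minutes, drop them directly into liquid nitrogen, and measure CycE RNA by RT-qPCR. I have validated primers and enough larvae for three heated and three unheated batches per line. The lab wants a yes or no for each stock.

Is there any reason to lower the temperature? I would choose 35 °C if these larvae had to go on into a synchronized S phase, since 37 °C staggers entry, apparently as cells regain normal transcription at different speeds. But mine are frozen before any recovery, and the hsp70 promoter stays highly active during the shock itself.

I'll follow the sheet at 37 °C, treat the RNA with DNase, and normalize CycE to a reference transcript that stays stable with heat. A line passes if its heated batches consistently show clear induction.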